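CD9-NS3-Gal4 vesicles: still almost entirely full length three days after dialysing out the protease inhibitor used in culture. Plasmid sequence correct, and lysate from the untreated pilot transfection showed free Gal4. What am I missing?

You probably don't need the inhibitor at all. NS3 fusions packaged with drug can stay almost entirely uncleaved despite washing and days of warming, so treat the cleaved fraction as fixed once the vesicles are isolated. Many NS3 inhibitors bind tightly and partition into membranes, so dialysis may leave some behind, but the cause is uncertain. Your pilot shows that the construct itself can cut.

Remake the prep without inhibitor and harvest at about 48 hours. Free Gal4 in the lysate doesn't rule out loading, because cleavage appears slow enough for some fusion to be sorted first. Your construct may cut faster, so blot equal particle numbers from both preps for Gal4 and CD9, and choose by free Gal4 per particle. Confirm that it is inside using proteinase K with and without detergent.

Before discarding this batch, dilute some about 50-fold into buffer with and without 1% fatty acid-free BSA as a drug sink, plus a tube with inhibitor added back. Avoid EDTA, since NS3 needs its structural zinc. Incubate at 37 °C for 24 hours and reisolate before blotting, since albumin distorts the gel. I wouldn't count on a rescue.

If drug-free vesicles are also mostly full length, they may be collecting a misfolded fraction, and I would try a longer linker or another scaffold. If they carry little Gal4, try a DnaB mini-intein linker (C1A, S155D). Adopt a low dose or weaker inhibitor only if it beats the drug-free prep.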